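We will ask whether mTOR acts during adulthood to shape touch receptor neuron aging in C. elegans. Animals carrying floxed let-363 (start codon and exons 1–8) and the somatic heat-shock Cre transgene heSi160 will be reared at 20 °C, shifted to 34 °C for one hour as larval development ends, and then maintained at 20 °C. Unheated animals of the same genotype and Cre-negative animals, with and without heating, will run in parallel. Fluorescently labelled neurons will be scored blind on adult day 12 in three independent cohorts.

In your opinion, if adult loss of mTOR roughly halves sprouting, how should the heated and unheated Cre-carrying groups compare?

The comparison depends on let-363 remaining largely intact until the heat pulse. Heat-shock promoters can have some basal activity, and because excision is irreversible, occasional Cre expression at 20 °C could accumulate deletions in unheated animals. To erase the contrast, however, leakage would have to remove both copies in a large share of the relevant cells, early enough to affect sprouting. Widespread early deletion would be conspicuous, since loss of let-363 arrests larval development. Later, scattered deletion is more plausible but less consequential. As a rough illustration, complete loss in 10% of control neurons would lower their sprouting to 95% of normal, moving the heated-to-unheated ratio only from 0.50 to 0.53. The unheated Cre-negative group would reveal a substantially larger leak.

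The pulse itself could also alter neuronal aging by inducing protective stress responses. One hour of heat is unlikely to halve sprouting twelve days later, and the heated and unheated Cre-negative groups measure its contribution directly.

Finally, excision may miss some cells, and existing mTOR must decay after the gene is lost. Both would soften the effect, but an hour at 34 °C strongly induces heat-shock promoters, removal of the start codon and eight exons should abolish function, and twelve days leaves considerable time for depletion while age-related sprouts develop.

Heated Cre-carrying animals should therefore show roughly half as much sprouting on day 12 as unheated Cre-carrying animals, or slightly more than half if excision is incomplete. The unheated Cre carriers should resemble the two Cre-negative groups. For example, if 40% of control neurons sprout, roughly 20–25% would be expected after induction. That pattern would support an adult role for somatic mTOR, without identifying the tissue in which it acts.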